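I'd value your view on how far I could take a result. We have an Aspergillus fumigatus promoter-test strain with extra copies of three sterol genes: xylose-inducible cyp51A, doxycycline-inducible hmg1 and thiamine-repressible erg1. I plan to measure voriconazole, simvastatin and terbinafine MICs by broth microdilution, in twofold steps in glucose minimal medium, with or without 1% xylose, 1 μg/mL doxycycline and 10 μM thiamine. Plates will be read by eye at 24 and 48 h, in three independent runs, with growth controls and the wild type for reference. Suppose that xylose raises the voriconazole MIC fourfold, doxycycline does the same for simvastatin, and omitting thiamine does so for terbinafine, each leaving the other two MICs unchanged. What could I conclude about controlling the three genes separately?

An MIC responds to growth under drug pressure, so an additive could shift it without acting on your promoter. Xylose is a carbon source, thiamine a vitamin and doxycycline a potential mitochondrial inhibitor. But glucose is already present, the fungus makes thiamine, and 1 μg/mL doxycycline is low. If the switches did nothing, you would expect flat MICs or general growth effects, rather than three fourfold shifts, each matching the intended target. Unshifted wild-type MICs under the same conditions would settle this.

Cross-activation could also be hidden, because twofold steps miss small changes and the native genes supply a background of enzyme. However, each drug has demonstrably detected induction of its own target, so cross-activation approaching the intended response should have shown up. Modest leakage or crosstalk could remain.

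You could conclude that the three genes can be controlled separately at the level of drug susceptibility, with no cross-effect detectable at twofold resolution in this medium. That does not mean fourfold changes in expression or completely silent off states, which would need transgene-specific transcript or protein measurements. To claim simultaneous control as well, show that the shifts persist across all eight combinations of additives.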